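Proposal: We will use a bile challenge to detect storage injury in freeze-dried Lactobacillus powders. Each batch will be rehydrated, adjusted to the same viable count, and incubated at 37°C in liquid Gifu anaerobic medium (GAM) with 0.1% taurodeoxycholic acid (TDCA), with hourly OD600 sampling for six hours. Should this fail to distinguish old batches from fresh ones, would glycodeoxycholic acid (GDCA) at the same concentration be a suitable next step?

Review: Unequal numbers of live cells would be the obvious objection, but you have standardised those.

The fallback, though, treats close chemical relatives as interchangeable in a recipe. Similar compounds needn't leave a medium in the same physical condition, and if one slowly stiffens it, sampling breaks down well after everything has been checked.

Replacing TDCA with GDCA takes that chance. Readings from a thickening culture could run high or low, so you might discard sound powder or release damaged stock.

TDCA is usable in GAM at 0.1%, as are glycocholic and taurocholic acids. GDCA has TDCA's deoxycholate core, yet at 0.1% it can gradually turn the culture solid. Why is unknown, and the evidence is sparse. Rewrite the fallback with 0.05% GDCA, which permits the six-hour assay. Pilot it for the full duration both with rehydrated powder and without, testing flow hourly by tilting and pipetting, and go lower if it thickens. Should you need 0.1% or more, switch to comparing each batch's colony counts on MRS agar with and without GDCA, incubated anaerobically for five days, at a level that fresh cells tolerate.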